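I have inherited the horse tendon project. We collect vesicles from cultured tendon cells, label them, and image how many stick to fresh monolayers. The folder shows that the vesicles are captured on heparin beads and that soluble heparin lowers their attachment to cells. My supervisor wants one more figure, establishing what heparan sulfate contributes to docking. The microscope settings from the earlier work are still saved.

Most people would load those settings, strip off the heparan sulfate, and look for dimming. But I could get brighter cells. Heparin is more sulfated than the native chains and binds more partners, so its effect cannot predict theirs. With fibroblasts, stripping either cells or vesicles can roughly double attachment, and settings tuned to controls could clip that rise.

So my first job is to set gain on a digested pilot, aiming for linear detection from 0.1 to 5 times control. Then I will do the following.

1. I will treat cells with heparinase I at 1.2 milliunits/mL and heparinase III at 0.6 for one hour at 37°C, alongside mock and chondroitinase ABC wells. I will adjust doses until immunostaining confirms removal, and check that a known heparan sulfate-dependent ligand loses binding.
2. Separately, I will digest labeled vesicles overnight at room temperature with half those concentrations. Digested and mock vesicles both go through size exclusion. I will confirm removal by ELISA, check that size and brightness are unchanged, and match counts.
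3. I will bind about 5 × 10^10 vesicles/mL to chilled cells for one hour at 4°C, then wash, fix, and image.
4. Using one threshold per experiment, I will divide integrated fluorescence by nucleus count. Across independent pairs, I will calculate exp(mean(ln(treated/mock))) and t-test the log ratios against zero.

A fall would support an attachment role, and a rise would support a barrier. If it rises, I will screen immobilized matrix proteins, including collagen I and fibronectin, then remove candidates from cells, remembering that broad proteases cannot single out a partner.

The fibroblast evidence is narrow and other labs' findings are mixed, so my own digests must settle the direction for horse tendon. My legend will say attachment, since cold binding does not measure uptake.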